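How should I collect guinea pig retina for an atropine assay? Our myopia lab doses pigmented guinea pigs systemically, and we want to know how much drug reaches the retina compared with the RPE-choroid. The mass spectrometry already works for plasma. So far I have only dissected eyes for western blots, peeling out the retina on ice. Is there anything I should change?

The natural first attempt is your usual peel on ice. However, atropine binds melanin, and fresh retina tends to bring pigment along. The result is inflated by 1 + f(R − 1), with f the fraction of sample mass that is RPE-choroid and R its concentration relative to retina. With a hundredfold difference, one part in a hundred doubles your answer.

A short formalin fix firms the layers so they part more cleanly. These amounts are for rats, so pilot them on your larger eyes.

1. Select a solvent first. Incubate 1 µM atropine with 1 mg/mL melanin for two hours, spin, and measure recovery from the pellet. Try 4:1 ethanol:water with and without 100 mM ammonium hydroxide, checking stability because base can hydrolyze atropine.
2. Straight after euthanasia, with the eye still in its socket, take about 10 µL of aqueous with a 30G syringe. Make a 20G puncture 2 mm behind the limbus and collect about 6 µL of vitreous by glass capillary. Freeze both.
3. Remove and trim the eye, then submerge it in 10% neutral buffered formalin at room temperature. A rat eye needs 2 mL for 90 minutes. Use more volume, and adjust the time if the layers are soft (too short) or brittle (too long).
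4. Blot, open around the limbus, and remove cornea, iris-ciliary body and lens.
5. Quarter the cup, clear the vitreous, and release the retina at the nerve and ora serrata. Pick off dark flecks and reject badly speckled pieces.
6. Peel RPE-choroid from sclera, avoiding ciliary remnants, then weigh and extract each tissue.

Inspect sections for carryover, since melanin absorbance misses contamination below about 1%. Also compare fixed and fresh partner eyes, leaving all three posterior layers together, and calculate 100 × fixed/fresh concentration. Good retention in pigmented rats rests on limited evidence and may not transfer. Even good pooled recovery leaves redistribution between layers possible.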